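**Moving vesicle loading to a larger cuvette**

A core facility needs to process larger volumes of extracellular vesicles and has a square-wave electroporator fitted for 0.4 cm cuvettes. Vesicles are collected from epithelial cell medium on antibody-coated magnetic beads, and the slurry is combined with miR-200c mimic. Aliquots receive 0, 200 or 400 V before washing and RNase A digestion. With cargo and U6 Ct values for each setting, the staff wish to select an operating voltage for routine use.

The mimic meets an unblocked bead surface before any pulse is delivered. Whatever the instrument, some adsorbs there and persists through washing and digestion. Every aliquot therefore carries a background that can make a voltage series look flat. Additional washes sacrifice vesicles, and stronger RNase offers little benefit, so adsorption must be reduced at the outset.

**Blocking.** Place the washed, vesicle-bearing beads in roughly half the intended volume of electroporation buffer. Incubate with poly(A) carrier RNA at 25 µg/mL for 5 minutes at room temperature. Only afterwards add the rest of the buffer and the mimic, to 10 ng/µL. The carrier remains present and is compatible with stem-loop TaqMan detection, but tailing-based assays require validation.

**Pulsing.** Voltage is the product of field and gap, so 400 V supplies only 1 kV/cm here. Compare 0, 400 and 1,200 V to reach 3 kV/cm, where loading may be greater. Confirm the instrument's rating, keep pulses short and first look for arcing in a buffer blank.

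**Cleanup.** Transfer without delay into 5 mM EDTA and hold on ice for 45 minutes. Wash once on the magnet with RNase A at 200 µg/mL in Tris-EDTA, replace the solution and rotate for 20 minutes at room temperature. Three days at −20 °C in this solution can reduce background further, but may cost about half the U6. Evaluate freezing on a split sample.

**Calculation.** For identically blocked and stored aliquots, enrichment equals E_cargo^ΔCt_cargo / E_U6^ΔCt_U6. E denotes amplification per cycle, and ΔCt is the unpulsed value less the pulsed value.

**Verification.** These values are starting points drawn from one system and a narrower cuvette. Establish that carrier depresses the zero-volt signal and that enrichment increases with voltage. Vesicle-free beads, normalised to a spike-in, provide a high estimate of adsorption. Digestion with detergent and nuclease helps separate encapsulation from aggregation. Release from the beads and biological activity require separate tests.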